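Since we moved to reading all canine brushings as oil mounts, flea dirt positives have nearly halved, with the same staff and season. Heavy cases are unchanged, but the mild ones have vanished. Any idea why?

Most likely you have lost the red halo. Flea dirt is dried blood, which dissolves in water but not oil. Heavy cases still show obvious coils, while the few crumbs from mild cases pass for grit. A slide may also hold less of the brushing than you used to examine.

1. Split about 20 brushings from suspected mild cases, reading half in oil. Scatter half on white blotting paper, add three drops of water, dry for ten minutes, then tap off the debris and look for halos. A clear excess of positives on paper implicates the mount.
2. If the halves agree, check whether testing whole brushings restores the positives, which would implicate sample size.

For routine work, I'd keep both halves, checking the slide for mites too, and accept flea dirt on either. Exclude bloody crusts, which also stain paper. Treat negatives since the switch as unconfirmed.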